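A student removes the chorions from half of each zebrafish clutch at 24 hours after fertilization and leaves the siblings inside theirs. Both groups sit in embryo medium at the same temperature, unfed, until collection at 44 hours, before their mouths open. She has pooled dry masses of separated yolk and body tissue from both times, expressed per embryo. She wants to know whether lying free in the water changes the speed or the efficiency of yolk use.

Begin with where the mass comes from. Let Y be the dry yolk lost and e the fraction of it retained as tissue. If swallowed material contributes an additional mass S, the measured dry gain is G = eY + S. Dividing by yolk loss gives G/Y = e + S/Y.

For older larvae with functioning mouths and guts, S may be positive even in dishes that receive no food, because they can take in biofilm and debris. The ratio would then overstate efficiency, and one would have to examine both groups' guts to find the period before ingestion.

Her experiment ends before the mouths open. Neither group can swallow, so S = 0 and e = G/Y, which is the usual calculation.

She should subtract starting from final tissue mass to obtain G, and final from starting yolk mass to obtain Y. Efficiency is G/Y, and the average speed of yolk use is Y divided by 20 hours. Comparing each quantity between treatments, paired by clutch, answers her question directly.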